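A rule modelled on the best-known positives makes its mistakes unevenly, because they fall on whichever real cases least resemble the model. Electrophysiologists seeking noradrenaline-releasing cells in the rat pons, for example, may require the classic notch in each electrical spike. Many probable members fire without it, and finding them takes different evidence, namely a trough that comes late relative to the spike's first phase, together with anatomical location.

Protein biochemists may similarly accept a subunit only if it and a known member each retrieve the other from an extract. Real partners often fail one way, perhaps because a tag is hidden. Seeing them travel together through a gel that preserves complexes supplies independent support.

Consider a worked case.

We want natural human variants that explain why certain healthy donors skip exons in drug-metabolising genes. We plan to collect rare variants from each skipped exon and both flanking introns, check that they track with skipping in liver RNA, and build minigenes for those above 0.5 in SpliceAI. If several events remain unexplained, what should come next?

The unexplained events would be what remains after a fixed threshold, and such remainders are enriched for whatever the threshold handles badly. The high score is our notch, or our two-way retrieval, and branchpoint variants often lack it, for reasons not established. They commonly cause skipping, so we might go hunting for distant regulators while the cause lay among our rejects.

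As with the neurons and subunits, the next step is another kind of evidence. Loosening the threshold cannot rescue a branchpoint variant that scores zero. Return to the unscored list and overlay experimental and predicted branchpoints 3–100 nucleotides upstream of acceptors. Keep changes affecting the branchpoint or its two upstream neighbours, checking each deletion's full span, and favour introns with a single branchpoint. Then flag acceptor dinucleotides newly formed between branchpoint and natural acceptor, and build minigenes for both sets.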